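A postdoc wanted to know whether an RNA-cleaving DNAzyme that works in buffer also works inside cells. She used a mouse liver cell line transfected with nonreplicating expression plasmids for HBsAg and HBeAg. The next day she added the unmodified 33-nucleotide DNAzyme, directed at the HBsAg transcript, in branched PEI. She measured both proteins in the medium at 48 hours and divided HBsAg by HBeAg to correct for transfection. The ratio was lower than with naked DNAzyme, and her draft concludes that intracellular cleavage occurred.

Add a non-targeting 33-nucleotide DNA complexed with the same PEI, and make it the baseline. Short DNA and branched PEI together can depress HBsAg secretion although neither does so separately. In hepatoma producer cells the loss can be around half, with normal viability and RNA. Support comes largely from one line, so the size in these mouse cells must be measured.

1. Match the control fully. It should be single-stranded and unmodified, with the same dose and PEI-to-DNA mass ratio. Naked DNAzyme, free PEI and PEI with plasmid cannot stand in for it, because all would miss the effect.

2. Run control and DNAzyme through the same dilution series, with untreated wells and a viability assay. At this length, background suppression can be nearly flat across doses, so using less may not remove it.

3. Examine each antigen separately. HBeAg can be spared in stable producer cells, but both antigens can fall when complexes follow plasmid delivery. Divide by HBeAg only after showing that it stays constant here.

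4. Compute the sequence-dependent reduction as 1 − T/C, with T the HBsAg signal for DNAzyme complexes and C that for control complexes. Present both as percentages of untreated as well, since the formula assumes the two effects multiply.

5. Deliver both DNAs with a different reagent and verify uptake using a fluorescent oligonucleotide. Favor a reagent whose control remains close to untreated.

6. Quantify the transcript across the cleavage site, removing plasmid DNA first. Real cleavage should lower it relative to the matched control with either carrier. A fall confined to secreted HBsAg and seen only with PEI implicates the complex.

If a specific effect remains, compare it with a catalytically inactive version that keeps the binding arms. That separates catalysis from ordinary antisense action, which the draft's claim also requires.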